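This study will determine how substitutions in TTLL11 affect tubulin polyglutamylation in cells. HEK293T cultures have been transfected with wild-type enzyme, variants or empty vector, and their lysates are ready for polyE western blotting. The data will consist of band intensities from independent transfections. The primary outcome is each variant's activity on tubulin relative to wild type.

We will identify α- and β-tubulin with separate antibodies and exclude the polyE band between them. This unidentified TTLL11 substrate remains glutamylated when microtubule binding is impaired, so including it, or mistaking it for β, makes defective variants look active even after empty-vector subtraction. With R defined as β polyE over total tubulin, the outcome will be (R_variant − R_empty)/(R_wild-type − R_empty) at matched expression. Because evidence for the intervening band is qualitative, we will verify that binding-defective I594W retains it while losing tubulin signal. Unresolved lanes will be rerun.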